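When does seeing nothing mean that nothing happened? Pharmacologists often test whether a drug binds inside cells by asking whether it changes its target's resistance to heat. The inhibitor GSK′872 binds and inhibits the purified enzyme RIPK3, yet produces no detectable change in that cellular test. We don't know why.

Now take young brain organoids, which contain an enzyme that activates thyroid hormone. Supply the precursor, sample the surrounding liquid, and you may find no product, possibly because the cells keep it or break it down. Disrupt the tissue and the activity is there.

Each test has a hidden second condition. Binding must also alter stability, and product must also get out.

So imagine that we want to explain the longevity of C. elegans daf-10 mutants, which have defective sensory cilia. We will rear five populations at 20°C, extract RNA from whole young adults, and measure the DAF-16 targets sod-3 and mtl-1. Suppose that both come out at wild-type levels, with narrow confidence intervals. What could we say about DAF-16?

Look for the second condition. DAF-16 activity corresponds to the binding or the enzyme, and switching on these two genes corresponds to the heat shift or the release. If that step is missing, we will discard the right explanation, however tight our error bars. And these mutants do leave both genes uninduced while largely needing daf-16 to live long. We could say only that two transcripts hadn't risen.

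No analogy would tell you where the signal is, and the pattern remains unexplained. It lies mainly in genes that DAF-16 represses, which fall about two- to fivefold. So measure dod-24, dod-17 and C32H11.4 alongside the induced genes, keeping the two scores separate. Those three also need DAF-12 for their repression, so cross daf-10 into both daf-16 and daf-12 nulls and compare each double with its single null, on identical food. Call a change DAF-16-dependent only when it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.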